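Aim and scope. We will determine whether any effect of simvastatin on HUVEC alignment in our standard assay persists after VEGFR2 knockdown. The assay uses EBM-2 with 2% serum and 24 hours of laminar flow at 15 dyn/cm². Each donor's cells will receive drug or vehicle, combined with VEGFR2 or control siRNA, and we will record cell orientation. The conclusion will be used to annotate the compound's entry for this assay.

The effect of VEGFR2 knockdown on HUVEC alignment depends on the basal medium: alignment is suppressed in M199 and preserved in EBM-2. Both media are therefore needed before a protein is described as dispensable for the flow response. Our question, however, concerns a drug's effect within one EBM-2 assay. No outcome in M199 could alter that answer.

We will first confirm receptor depletion and monolayer integrity with drug and with vehicle. Orientation will come from ellipses fitted to VE-cadherin outlines, with more than 500 cells across at least five fields summarised for each channel. Within each donor, we will calculate the drug-minus-vehicle difference under control siRNA and under VEGFR2 siRNA. We will report both differences, and the contrast between them, with confidence intervals across donors.

A drug effect that remains will be described as surviving VEGFR2 knockdown in EBM-2 at 15 dyn/cm², without excluding a contribution from remaining receptor. The study will proceed with its four groups in EBM-2 only.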